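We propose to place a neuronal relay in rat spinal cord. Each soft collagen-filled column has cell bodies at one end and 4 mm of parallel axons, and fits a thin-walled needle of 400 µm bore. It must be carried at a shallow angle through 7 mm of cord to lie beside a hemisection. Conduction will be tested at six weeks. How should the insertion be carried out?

Reviewer's response: The needle has two jobs here, making the path and housing the cargo. If a tube doing both is left open, some of the material it penetrates can ride up inside and crush the cargo from the front.

Rat brain can do this to soft grafts in a bore of similar size. I suspect cord will too, though that needs checking. A compacted relay could fall short of the lesion's far side, and absent conduction would be wrongly attributed to poor synapse formation.

Pilot a breakaway cover. Seal the end of tubing that just slides over the needle, leave 0.5 mm of seal, and weaken it with three axial cuts. Tune it in gel at your intended angle. In surgery, open the dura, advance the loaded needle in its sterile cover, fix it, and pull the cover back to tear it. Withdraw both over an immobilised plunger.

Because the wider track matters in cord, compare covered and bare needles in a few animals euthanised immediately. Image cleared, immunolabelled slabs containing the whole trajectory. Adopt the cover if it better preserves the separate cell body zone and full-length axons seen before implantation.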